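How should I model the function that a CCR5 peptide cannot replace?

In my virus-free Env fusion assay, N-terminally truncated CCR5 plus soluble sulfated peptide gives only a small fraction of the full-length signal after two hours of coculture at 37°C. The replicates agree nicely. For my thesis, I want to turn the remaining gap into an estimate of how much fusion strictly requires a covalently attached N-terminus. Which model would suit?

Remeasure the gap before modeling it, because your schedule may inflate it. Truncated CCR5 apparently engages over hours, and only after peptide binds, while Env probably decays at 37°C. Include 200 μM peptide from mixing, hold for two hours at the warmest nonfusing temperature (about 27°C), then give two hours at 37°C without washing. Late peptide forfeits the benefit, and 18°C suits only your full-length reference. Evidence across Envs is thin, so run your original schedule alongside and lengthen the hold until rescue plateaus. Any fusion you recover did not strictly require attachment.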